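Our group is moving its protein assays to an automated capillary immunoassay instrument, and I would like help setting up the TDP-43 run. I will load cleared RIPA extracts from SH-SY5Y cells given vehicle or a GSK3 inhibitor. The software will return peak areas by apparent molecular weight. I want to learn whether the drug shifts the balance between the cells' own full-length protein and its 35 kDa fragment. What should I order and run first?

Order both Abcam ab57105 and Proteintech 10782-2-AP, and run each against identical vehicle, drug and TDP-43 knockdown extracts. A large full-length peak does not show that an assay can see the scarce fragment. On fluorescent membrane blots of these cells, both antibodies detect full-length protein, but ab57105 gives a faint 35 kDa band that 10782-2-AP does not reliably show.

Expand the vertical scale and look for a fragment peak that shrinks with knockdown and is large enough in vehicle to measure a decrease. That shrinkage supports its identity without proving it, since knockdown also inhibits GSK3 here.

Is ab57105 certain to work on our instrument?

No. The evidence is limited, it comes from membrane blots, and results differ between labs. Your own comparison has to settle it.

Integrate unsaturated, baseline-corrected peaks, checking that the full-length shoulder stays out of the fragment's window. Express the fragment against both a loading control and full-length protein. Adopt whichever antibody passes, or either if both do. If neither passes, record the fragment as undetected rather than absent.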